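Mapping proteins inside chloroplasts relies on fluorescent fusions expressed in leaf cells. A membrane resident may nevertheless appear in the fluid phase if the cells are kept dark, probably because its insertion is powered by a gradient formed in light. In general, getting a component made and getting it into position are separate tasks.

**Exercise**

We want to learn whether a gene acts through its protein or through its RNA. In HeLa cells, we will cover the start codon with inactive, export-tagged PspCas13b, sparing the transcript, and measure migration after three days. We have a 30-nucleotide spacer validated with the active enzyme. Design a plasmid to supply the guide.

**Solution**

This design also requires a component to move beyond where it first appears, and an unfinished journey will make it seem powerless. The guide matches the chloroplast protein, and the ribosome-bound message matches its membrane. The customary U6 promoter leaves most guide in the nucleus, regardless of the tag on Cas13. Translation could continue, and unchanged migration might be misread as evidence that the protein is dispensable.

Whereas the plant problem yields to illumination, this one needs an RNA built for export. Assemble about 400 bp of human U1 promoter, an adenosine as the first transcribed nucleotide, the spacer and the direct repeat. Include none of the snRNA body, particularly stem-loop 4 and the Sm site. End with the native downstream region of about ten nucleotides and the U1 3′ box, in place of a polymerase III terminator. Before interpreting migration, confirm that this capped guide lowers the target protein relative to a non-targeting U1 control.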